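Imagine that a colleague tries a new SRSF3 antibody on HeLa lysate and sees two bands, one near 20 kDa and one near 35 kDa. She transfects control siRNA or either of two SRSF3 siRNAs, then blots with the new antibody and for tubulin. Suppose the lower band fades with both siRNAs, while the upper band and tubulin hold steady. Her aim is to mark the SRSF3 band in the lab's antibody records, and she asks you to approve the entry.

Her experiment is sufficient. An SRSF3 knockdown in HeLa needs more controls when it is used to argue that SRSF3 directly targets an RNA for decay. The treatment also lowers the exosome adaptor NEXT, so a stabilized transcript then has two possible explanations.

Her question, however, is which band is SRSF3. She draws no conclusion about how any RNA is degraded, and the identification holds whatever happens to the decay machinery afterward.

The ordinary reasoning therefore applies. The lower band runs where SRSF3 is expected, and it weakens with two independent siRNAs against SRSF3. Steady tubulin shows that uneven loading does not explain the change. The upper band is the wrong size and does not respond to either siRNA, so it should be left out when anyone quantifies SRSF3.

Approve the entry with the blot as it stands. Have her file the image with the antibody lot and dilution, label the band near 20 kDa as SRSF3, and mark the upper one as nonspecific.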